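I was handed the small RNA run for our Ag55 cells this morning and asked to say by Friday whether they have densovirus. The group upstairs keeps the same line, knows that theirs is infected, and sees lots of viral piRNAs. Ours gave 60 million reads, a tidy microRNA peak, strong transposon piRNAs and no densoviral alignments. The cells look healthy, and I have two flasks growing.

The quick reply, that theirs are infected and ours are clean, would claim something these reads cannot show. Two stocks of a line can both carry densovirus while only one makes viral small RNAs. The result upstairs is actually a reason to suspect ours. Our host reads tell me that the library worked, but another lane won't recover RNAs the cells never produced, and infected cultures often look fine. I have little evidence on how common such misses are. What will settle it is a PCR-based test on our own flasks.

For now I'm writing "undetermined; no viral small RNAs detected," and doing the following.

1. I'll extract total RNA and DNA from our cells, keeping well away from the upstairs material.
2. I'll split the RNA into untreated, DNase-treated and RNase-treated portions, because this virus has a DNA genome that can come through an RNA extraction.
3. I'll make random-primed cDNA from each portion, with matching tubes that lack reverse transcriptase.
4. I'll amplify two viral regions and a ribosomal protein gene, adding a water blank and a known positive. The host product must appear in the DNase-treated cDNA before I trust a negative.
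5. I'll read signal that survives DNase and depends on the enzyme as transcripts. Signal that survives RNase means DNA, which I can check in the DNA extract.
6. I'll plot the upstairs reads by position and strand, separating 18–23 nt from 24–32 nt. A 21-nt peak on both strands suggests processed double-stranded RNA, while a narrow patch of antisense piRNAs could come from an integrated fragment.
7. I'll check that my two amplicons agree. If integration looks possible in this line, I'll also amplify outside that patch.

Friday's answer will give infection and small RNA response on separate lines. A confirmed positive means infected, despite the empty alignment. Only a negative with sound controls earns "virus not detected."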